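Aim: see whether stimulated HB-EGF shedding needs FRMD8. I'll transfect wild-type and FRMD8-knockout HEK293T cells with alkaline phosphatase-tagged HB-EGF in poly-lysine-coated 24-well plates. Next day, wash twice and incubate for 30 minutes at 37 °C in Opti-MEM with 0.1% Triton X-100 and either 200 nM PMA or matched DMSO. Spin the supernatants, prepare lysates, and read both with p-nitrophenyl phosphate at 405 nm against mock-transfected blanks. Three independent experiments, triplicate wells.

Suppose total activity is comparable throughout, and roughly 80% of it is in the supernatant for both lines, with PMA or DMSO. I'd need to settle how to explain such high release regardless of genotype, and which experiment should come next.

Supernatant phosphatase only reports shedding if uncleaved reporter stays with the cells, so consider how else it could escape. A few percent of cells dying after transfection couldn't release 80%, especially after two washes. The Triton could. At 0.1% it is about 1.6 mM, roughly seven times its critical micelle concentration. An assumed 0.3 mL contains about 500 nmol, against roughly 5 to 20 nmol of cellular lipid, so there is ample to dissolve the membranes.

That takes seconds to a few minutes, whereas PMA-driven shedding builds over tens of minutes and needs intact cells. Solubilised full-length reporter remains active and won't pellet in your spin. A saturated colour reaction could also flatten differences, but you needn't invoke that when lysis already predicts this pattern.

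Your 80% is therefore almost certainly detergent extraction and says nothing about FRMD8. Repeat in detergent-free Opti-MEM, using Triton only after collecting the medium, and match its concentration across fractions for reading. Include a metalloprotease inhibitor such as marimastat, and measure LDH release with one Triton well for comparison. Wild-type cells should show low basal release and an inhibitor-sensitive rise with PMA. Loss of that rise in the knockout would indicate that FRMD8 is needed.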